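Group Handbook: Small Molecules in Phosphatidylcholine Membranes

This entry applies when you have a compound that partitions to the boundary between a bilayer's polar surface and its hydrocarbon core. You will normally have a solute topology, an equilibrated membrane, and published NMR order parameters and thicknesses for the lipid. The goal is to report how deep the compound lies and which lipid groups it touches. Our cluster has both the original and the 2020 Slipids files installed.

Start from the original parameters. In POPC, the 2020 files improve headgroup and glycerol order but distort the upper chains, while area per lipid and overall order error hardly move. Steps 2 to 4 matter most.

1. Simulate a solute-free bilayer with each version under identical settings, so that differences reflect the parameters. Use Verlet lists, particle-mesh Ewald, dispersion corrections and 1.4 nm for both cutoffs. The original tolerates 1.2 nm, but 1.0 nm inflates the area by a couple of percent.

2. Obtain S = ⟨3cos²θ − 1⟩/2 per hydrogen, where θ is the C–H bond's angle to the membrane normal. Average absolute deviations from NMR separately for headgroup plus glycerol, sn-1 and sn-2. Pooling them conceals the update's roughly fourfold larger sn-1 error.

3. Examine C2 and C3 for hydrogens on one carbon differing by more than 0.02. The update repairs glycerol g1 splitting but creates false splitting in sn-1. Neither version gets upper sn-2 quite right.

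4. Plot each ester's density and find its mean distance from the midplane. Require |z(sn-2)| − |z(sn-1)| to be positive beyond its block-averaged uncertainty, because overlap warns of wrong backbone conformations. Check the terminal methyls too, as the update also loses the deeper sn-1 chain end.

5. Compare head-to-head and Luzzati thicknesses with experimental values interpolated to your temperature, since these set your depth scale. Luzzati thickness spans the points where water density drops to half its bulk value.

6. Adopt whichever version best represents the segments your compound touches, and state its weakness. The original leaves glycerol contacts uncertain. The update may suit compounds that stay among the headgroups.

Support for this advice is thin, covering one lipid at one temperature without replicates or solutes, and the expected ester offset is a structural inference. If a claim depends on chain-specific contacts, repeat the key solute runs with both versions.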